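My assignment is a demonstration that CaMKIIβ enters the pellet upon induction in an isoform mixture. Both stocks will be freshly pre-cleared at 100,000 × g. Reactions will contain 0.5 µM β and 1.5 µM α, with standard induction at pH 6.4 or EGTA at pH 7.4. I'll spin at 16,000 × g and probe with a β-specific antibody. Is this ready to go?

Old aggregates are the obvious worry, but pre-clearing deals with those. More interesting is that I'm applying one protein's test strength to another. A real response can vanish that way, provided it falls short of what the test can register. With pure β it does: its clusters, probably smaller or less dense than α's, mostly stay suspended at 16,000 × g, and need a harder spin such as 100,000 × g.

Here, though, β accompanies a threefold excess of α, and at these concentrations it pellets detectably at the lower force. Since my question concerns the mixture, the plan is ready. I'll induce for five minutes, spin at 16,000 × g, and compare β's pelleted fraction between induced and EGTA tubes.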